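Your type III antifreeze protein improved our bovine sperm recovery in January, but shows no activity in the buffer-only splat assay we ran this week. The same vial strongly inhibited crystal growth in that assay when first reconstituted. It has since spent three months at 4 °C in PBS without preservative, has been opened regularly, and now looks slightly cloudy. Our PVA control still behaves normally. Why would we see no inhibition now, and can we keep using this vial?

The protein has most likely deteriorated in storage, and I'd stop using this vial, especially with sperm. It originally worked in the same assay and your PVA still does, which points to the vial's contents.

- Microbial contamination is the likeliest cause, given the cloudiness and repeated opening without preservative. Microbes can grow at 4 °C and release proteases that digest the protein.
- Aggregation could also cause cloudiness and remove active protein from solution.

If you want to distinguish them, examine a drop by phase contrast or plate some, and compare whole sample and spun supernatant with fresh protein on a Tricine gel. A missing or degraded band near 7 kDa suggests proteolysis, while loss only from the supernatant suggests aggregation. Filtering won't restore activity or remove proteases and endotoxin.

Reconstitute a new vial in sterile buffer, typically at 1 mg/mL or as the datasheet directs. Freeze single-use aliquots in low-binding tubes at −80 °C, or −20 °C without automatic defrosting, and use them within a few days of thawing. Avoid azide, which harms sperm.

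Before your next sperm freeze, splat the fresh stock at your original concentration beside buffer and PVA. If it also fails, remake the buffer and send us the lot number. January's result should stand if the vial was fresh then, but repeat any recent experiments that relied on it.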